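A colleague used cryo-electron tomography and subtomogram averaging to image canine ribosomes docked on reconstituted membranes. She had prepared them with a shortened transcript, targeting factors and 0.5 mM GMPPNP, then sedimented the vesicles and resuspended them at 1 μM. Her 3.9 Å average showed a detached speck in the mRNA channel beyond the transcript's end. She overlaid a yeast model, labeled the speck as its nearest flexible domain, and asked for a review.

That stretch of channel was empty while GMPPNP was abundant, and sedimentation may not have cleared it. An overlay cannot distinguish retained reagent from protein. Measure the speck against a nucleotide in the average. If it matches and joins no chain, fit GMPPNP before any domain, seeking a stacked base and phosphates near basic residues, then compare other additives using independent half-maps. Support for such retention is limited, so check by substituting the analog. Report a good fit as a probable product of preparation at 0.5 mM, with no mechanistic claim.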